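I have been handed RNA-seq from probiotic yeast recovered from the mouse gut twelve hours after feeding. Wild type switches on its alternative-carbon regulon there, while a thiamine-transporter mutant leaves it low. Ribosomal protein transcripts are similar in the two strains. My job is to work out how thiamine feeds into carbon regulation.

Ordinarily I would chase the carbon regulator, but yeast unable to induce anything would give this profile too. Ribosomal transcripts cannot reassure me, since they show relative abundance rather than synthesis. This concern comes from one bacterium in macrophages, so it needs testing here. I will give both strains an unrelated inducible reporter and pulse it in the gut, early and at twelve hours, alongside vehicle controls and viable counts. If living mutants lose their early response while wild type keeps responding, they are quiescent. A preserved response justifies pursuing the regulator.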